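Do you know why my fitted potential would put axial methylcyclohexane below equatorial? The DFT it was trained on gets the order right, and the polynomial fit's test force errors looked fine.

Most likely the fit barely constrains that energy difference. Equatorial should win by only about 75 meV (1.8 kcal/mol), and forces mainly describe the shape of each well. Without frames along the ring flip or well-weighted energies, the wells can shift relative to each other while force errors stay small.

To check, label your frames as axial, equatorial or twist-boat, count them, and compute the mean signed error in total energy for each group. Also evaluate the potential at both DFT minima.

If one chair is scarce, which is common because short dynamics rarely flips the ring, add 50 to 100 thermal frames of it and a few dozen along the flip. If both are well covered but have different mean errors, raise the energy weight tenfold at a time until the gap is right to 10 or 20 meV. Per-atom errors are deceptive here, as the whole gap is under 4 meV per atom.

If reweighting fails, confirm that all frames share the same DFT settings, dispersion correction and energy reference. Then try a 5 to 6 Å cutoff and a larger basis to capture the 1,3-diaxial contacts.

If the order is right at the DFT geometries and only reverses on relaxation, you have a spurious minimum, so label that relaxation path and refit.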